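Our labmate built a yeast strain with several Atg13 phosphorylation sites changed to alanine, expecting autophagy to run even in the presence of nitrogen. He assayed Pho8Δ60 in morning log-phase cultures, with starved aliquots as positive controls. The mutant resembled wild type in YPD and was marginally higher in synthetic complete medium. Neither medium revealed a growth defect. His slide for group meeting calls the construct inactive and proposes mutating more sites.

The slide goes further than the data allow. Nothing in YPD and a hint in slower medium is just what an active mutant could produce, because the faster cells multiply, the less activated enzyme each retains. Wild type multiplying equally fast does not restore the lost contrast, and the starved aliquots were largely spared this loss.

Before redesigning, he should let the signal build in arrested cells. Starting with triplicate log-phase cultures of both strains in synthetic medium at 30 °C and OD600 0.3, he should take a baseline and add freshly dissolved hydroxyurea to 200 mM, leaving a portion untreated. He should then assay 15–20 OD units at four and eight hours and normalize to protein.

A progressive increase confined to the mutant would support constitutive autophagy, provided OD readings show slowed growth and a phospho-Sch9 blot shows continuing TORC1 activity. Experience is limited to one hyperactive allele, so treated wild type is his essential check for drug stress. For now, the slide should read "inconclusive in dividing cells".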